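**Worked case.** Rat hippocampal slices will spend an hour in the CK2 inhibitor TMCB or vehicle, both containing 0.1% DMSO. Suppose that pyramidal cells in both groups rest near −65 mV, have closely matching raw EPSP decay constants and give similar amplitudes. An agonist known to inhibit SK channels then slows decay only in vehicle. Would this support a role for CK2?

The solvent is the usual suspect, but both groups receive the same amount. A subtler issue is that several conductances shape decay, and a blocker that moves a second one has both actions booked to its intended target.

CK2 inhibitors can do this, slowing decay even when SK channels are blocked. With TBB, an M1 agonist can then seem ineffective while still suppressing SK current. Normalization hides the shifted start, and it takes a measurement of apamin-sensitive current to decide.

For that to happen, however, the inhibitor must already have prolonged the EPSP. Laboratories disagree about whether it does, so raw baselines are the thing to check, and here they match. The agonist had equal room to act in both groups. Compare the responses as usual, and report the block as supporting evidence for CK2 involvement.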